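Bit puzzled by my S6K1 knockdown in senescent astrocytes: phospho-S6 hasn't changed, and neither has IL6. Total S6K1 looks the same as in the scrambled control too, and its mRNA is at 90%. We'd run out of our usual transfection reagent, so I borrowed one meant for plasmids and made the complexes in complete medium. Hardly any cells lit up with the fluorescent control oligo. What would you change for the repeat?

I'd change the transfection, because the dark control oligo and unchanged S6K1 both say the siRNA never got in. Serum interferes with complex formation, and plasmid reagents often deliver siRNA poorly. The phospho-S6 and IL6 results therefore tell you nothing about the biology yet.

1. Get your usual reagent back, or use one designed for siRNA, such as Lipofectamine RNAiMAX.

2. Make the complexes without serum. For one well of a 24-well plate, dilute 10 pmol siRNA and 1.5 µL RNAiMAX separately in 25 µL Opti-MEM each, combine, and wait 5 to 15 minutes. Add this to cells in 450 µL antibiotic-free medium for 20 nM final. Serum in the well is fine.

3. Run a small pilot before committing more senescent cells. Try 0.75 and 1.5 µL reagent with 10 and 20 nM siRNA, including the fluorescent oligo. Plate at about 70% confluence, since they won't fill in, and change the medium the next morning, or after six hours if they look stressed.

4. Check uptake at 24 hours, expecting most cells to be labeled. Include an untransfected well, because senescent cell autofluorescence can pass for oligo uptake.

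5. Confirm at least 70% mRNA knockdown at 48 hours, then measure protein and IL6 at 72 to 96 hours. Compare scrambled with untreated cells too, as transfection itself can raise IL6.

If uptake is good but the mRNA stays high, run a validated housekeeping gene siRNA. If that works, replace your S6K1 siRNA. If it also fails, delivery is still the problem, and I'd try another siRNA reagent before moving to inducible lentiviral shRNA, introduced before senescence.

Even with a good knockdown, phospho-S6 may barely move, because S6K2 phosphorylates the same sites and RSK also contributes at Ser235/236. Judge success by total S6K1, and use the Ser240/244 antibody with a rapamycin well (20 to 100 nM for a few hours) to show that the signal can fall.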